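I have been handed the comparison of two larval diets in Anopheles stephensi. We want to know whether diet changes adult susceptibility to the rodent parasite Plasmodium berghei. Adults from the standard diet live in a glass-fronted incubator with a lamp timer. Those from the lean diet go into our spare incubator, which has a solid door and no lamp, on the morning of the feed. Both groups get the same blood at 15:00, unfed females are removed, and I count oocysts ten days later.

That spare incubator bothers me, because diet would coincide with lighting. In Anopheles coluzzii with P. falciparum, darkness from a few hours before feeding until the next morning increases both the proportion infected and the oocyst counts. It does so at the same feeding hour and with similar meals, so discarding unfed females won't protect me. My lean group could look more susceptible simply because it sat in the dark.

I'll fit a matching lamp and timer, then put cups from both diets in each incubator. All cups will get three hours of darkness before the meal, foil during it, and about 18 hours in identical opaque boxes afterwards, before returning to 12:12. I'll check temperature and humidity inside the boxes.

The evidence covers one colony and one parasite strain, and my species are untested, so that direction is only my working expectation. To check, I'll split one diet's cohort between dark and lit cups in a single incubator, repeat over several feeds, and compare oocysts, measuring meal size in a subsample.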